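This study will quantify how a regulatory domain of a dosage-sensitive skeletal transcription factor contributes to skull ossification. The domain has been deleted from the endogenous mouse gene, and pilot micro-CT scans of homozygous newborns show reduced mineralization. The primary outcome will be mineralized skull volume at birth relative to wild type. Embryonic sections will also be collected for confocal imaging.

We will breed deletion-over-null animals alongside homozygotes from the first matings. Domain loss can elevate protein two- to threefold, so even poorly mineralized homozygotes may be partly rescued. Because that expectation comes from one blood cell factor, we will verify abundance here.

Before analyzing volumes, we will quantify nuclear immunofluorescence for a preserved epitope in stage-matched progenitors. Relative abundance will equal (mutant − knockout)/(wild type − knockout). The genotype closest to one will define the primary contrast, and the other will be secondary. Null heterozygotes will control for carrying a single copy.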